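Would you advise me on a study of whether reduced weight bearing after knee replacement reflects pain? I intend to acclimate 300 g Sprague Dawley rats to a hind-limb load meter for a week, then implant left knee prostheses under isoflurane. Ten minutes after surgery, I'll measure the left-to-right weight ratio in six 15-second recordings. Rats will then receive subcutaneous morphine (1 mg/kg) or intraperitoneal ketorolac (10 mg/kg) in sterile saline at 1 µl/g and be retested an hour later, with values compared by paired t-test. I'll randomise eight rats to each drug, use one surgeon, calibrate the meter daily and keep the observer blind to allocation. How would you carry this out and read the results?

Your meter reports how a rat distributes force, which reflects pain only if the animal is alert and actively guarding. Ten minutes after isoflurane and major surgery, rats may be upright but still groggy, cold and unsteady. An hour later, much of that will have cleared. Handling and 0.3 ml of saline should matter little after acclimation, but recovery could shift the ratio as much as either drug.

Imagine that both drugs were inert. The ratio could rise as limb control returns, mimicking analgesia, or fall as a slumped rat wakes and starts guarding. Your paired test would credit either change to treatment, and randomising between two active drugs cannot expose it. Morphine sedation is a smaller concern at 1 mg/kg.

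As planned, the comparison cannot establish pain. I would record preoperative ratios, wait until posture and coordination have recovered and readings are stable, probably a few hours, and add randomised, route-matched saline controls on the same schedule, with prompt rescue analgesia agreed with your vet. Average the six recordings per rat and compare changes between drug and saline groups. Improvement beyond saline with both drugs would support pain-related unloading, whereas equal improvement with saline would indicate recovery. Any remaining asymmetry could be mechanical or unrelieved pain.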